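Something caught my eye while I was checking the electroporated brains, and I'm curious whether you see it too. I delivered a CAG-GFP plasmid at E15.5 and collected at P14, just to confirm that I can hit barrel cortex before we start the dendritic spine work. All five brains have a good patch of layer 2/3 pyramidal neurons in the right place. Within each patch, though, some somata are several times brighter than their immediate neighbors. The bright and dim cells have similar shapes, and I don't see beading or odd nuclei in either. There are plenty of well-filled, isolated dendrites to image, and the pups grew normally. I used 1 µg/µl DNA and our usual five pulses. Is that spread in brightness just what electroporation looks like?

Yes, that's what electroporation normally looks like. Each progenitor takes up a different number of plasmid copies, and those are diluted as the cells divide, so neighboring neurons can easily differ severalfold in brightness. With normal morphology, healthy pups and five out of five on target, I'd keep your DNA concentration and pulses as they are and start the spine work.

The spread mainly matters when you measure spines, because thin ones are easier to detect on bright dendrites. A few habits will keep that from biasing your counts:

- Choose dendrites by criteria set in advance, such as a clear fill to the tip, similar depth in the section and the same branch type. Keep the brightness range comparable between groups, and select and score blind.
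- Set the laser power and gain on the dendrites, and let the somata saturate. For spine density, modest adjustments between cells are fine if you record them.
- If you estimate spine size from fluorescence, normalize each head to the adjacent shaft and make sure neither is saturated.
- Sample several cells per pup from at least two or three litters, and treat the animal as your replicate or use a mixed model.

If thin spines turn out to be faint, anti-GFP staining will usually bring them up, provided you treat all groups alike. Should a later batch be too crowded to trace, use a Cre-dependent GFP plasmid at about 1 µg/µl with a Cre plasmid at a few ng/µl, which gives sparse but bright cells. Simply diluting CAG-GFP tends to make them dimmer too.

These pilot brains are ideal for settling your imaging settings. Try a 60x or 63x oil objective with pixels of about 70 nm and z-steps of 0.2 to 0.3 µm, then check that spine density doesn't track shaft brightness among the dendrites you'd accept.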